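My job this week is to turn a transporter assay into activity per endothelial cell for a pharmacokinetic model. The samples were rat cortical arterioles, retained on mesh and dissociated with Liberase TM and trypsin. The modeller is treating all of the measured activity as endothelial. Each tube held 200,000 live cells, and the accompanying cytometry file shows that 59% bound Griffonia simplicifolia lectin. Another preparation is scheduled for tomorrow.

The usual calculation would multiply 200,000 by 0.59 and divide the activity by 118,000, but that denominator probably counts smooth muscle. Despite its endothelial use in mouse brain, this lectin stains muscle in such rat digests and spares CD31-positive endothelium. My activity per endothelial cell could come out at half its proper value, or less.

I cannot substitute the remaining 41%, because that includes myeloid cells. I need a direct count.

Tomorrow I will repeat the assay and stain a matched aliquot with lectin-FITC, anti-CD31-PE, a separately coloured anti-CD11b and a viability dye. The denominator will be 200,000 times the fraction of live singlets that are CD31-positive and CD11b-negative.

Not every lab finds the same binding pattern, so I will also plot lectin against CD31. Separate populations would support the muscle reading, which I can confirm by Acta2 and Myh11 enrichment in sorted cells. Heavy double staining would mean lectin alone cannot assign identity. For now, I will tell the modeller that the 59% is presumptive smooth muscle.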